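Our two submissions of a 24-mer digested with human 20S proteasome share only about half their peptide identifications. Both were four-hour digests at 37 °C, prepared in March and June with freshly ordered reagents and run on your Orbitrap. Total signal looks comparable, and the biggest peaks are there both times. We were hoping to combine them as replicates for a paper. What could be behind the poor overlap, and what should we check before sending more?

My best bet is that the difference lies in weak identifications. Data-dependent acquisition samples faint ions inconsistently, and borderline matches drift across the score threshold, especially in spliced searches. With the major peaks reproducing, your digests may well be usable.

First, have both raw files searched together with identical settings, no enzyme specificity, a contaminant database and 1% FDR. Compare overlap by intensity quartile, separately for spliced and unspliced products. Then extract the missing precursors in Skyline at 5 ppm, allowing for retention drift. If they appear in both runs with correlated areas, the problem is sampling or scoring, and an inclusion list should recover many.

Next likeliest is a different extent of digestion, since proteasome lots vary in activity and immunoproteasome content. Compare remaining 24-mer and product lengths. Less substrate and shorter products indicate further digestion, so match future samples by substrate consumption. Check that buffer and any SDS activation matched too.

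Third, a new peptide synthesis brings different truncations and deletions, which can masquerade as cleavage and spliced products. Run each lot without enzyme, and exclude products already present. The proteasome can also cut faulty precursors into apparently spliced peptides that appear only during digestion, so search each undigested lot for these precursors and exclude products sharing their junctions. Check the preceding blanks for carryover as well.

The quickest deciding experiment is to inject any frozen leftovers back to back, in duplicate. If repeat injections disagree as much as the two digests, blame sampling. If the digests now agree, LC-MS conditions changed between March and June. If each agrees only with itself, the samples really differ.

If intensities and substrate consumption agree, combine them as independent replicates and report products supported in both. Otherwise, prepare three digests from single reagent lots, sampled at 0, 1, 2 and 4 hours, with a no-enzyme control. Submit them together in low-binding tubes and keep half of each at −80 °C.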